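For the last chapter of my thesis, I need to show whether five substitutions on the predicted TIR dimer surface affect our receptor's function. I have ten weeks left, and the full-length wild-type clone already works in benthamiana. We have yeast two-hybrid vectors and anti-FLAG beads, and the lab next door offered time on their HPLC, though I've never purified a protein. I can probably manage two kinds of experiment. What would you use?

I'd use cell death assays in benthamiana, backed by immunoblots, and anti-FLAG co-immunoprecipitation. The first tests function, and the second asks whether any defect tracks with lost self-association. Skip the HPLC, since learning purification or metabolite analysis could consume your ten weeks.

Spend three weeks making the five mutants and a catalytic glutamate-to-alanine control, with FLAG and HA versions. Order primers now and sow plants weekly. Check that the tags preserve activity, placing them at the C terminus because N-terminal tags can disrupt TIR function. Also test whether your wild-type TIR fragment triggers death alone, as not all do. If so, build the substitutions into it too, because an overexpressed full-length receptor can hide TIR signaling defects.

Use the next three weeks for three independent cell death experiments, each with about eight leaves carrying wild type and a negative control. Start at your working inoculum, usually OD600 0.3 to 0.5, and include a lower dose to expose partial defects. Score blind and confirm protein accumulation before collapse. Reduced death in either format, with normal accumulation, counts as impairment. If only the fragment fails, report a TIR signaling defect whose importance in the intact receptor remains uncertain.

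For co-IP, coexpress both tagged versions of each variant with any required activator, and include an unrelated FLAG bait. Harvest at about 36 to 48 hours, ideally using eds1 plants to prevent death. Other domains can hold full-length receptors together, so unchanged co-IP would not rule out a disrupted TIR interface.

If wild-type co-IP isn't working by week six, switch to yeast two-hybrid with isolated TIR domains, provided the wild-type pair interacts. Keep the last two weeks for writing.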